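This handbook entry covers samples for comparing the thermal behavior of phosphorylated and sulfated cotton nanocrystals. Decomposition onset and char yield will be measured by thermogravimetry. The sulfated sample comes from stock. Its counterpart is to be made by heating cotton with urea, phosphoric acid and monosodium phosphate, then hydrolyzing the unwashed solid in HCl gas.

1. Cure the mixture in a vented oven for 72 hours at 105 °C. This prevents the almost instant, irreversible blackening that follows a shortened cure when the cotton meets room-temperature HCl. A sample blackened during preparation would spoil the thermal comparison.
2. Keep heating after the solid looks dry, because appearance cannot show that the urea is gone.
3. Accept a slightly brown surface, which is normal and deepens little in the acid.
4. Once all three days have elapsed, blend the solid, let it take up the ambient moisture needed for hydrolysis, and load the reactor.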